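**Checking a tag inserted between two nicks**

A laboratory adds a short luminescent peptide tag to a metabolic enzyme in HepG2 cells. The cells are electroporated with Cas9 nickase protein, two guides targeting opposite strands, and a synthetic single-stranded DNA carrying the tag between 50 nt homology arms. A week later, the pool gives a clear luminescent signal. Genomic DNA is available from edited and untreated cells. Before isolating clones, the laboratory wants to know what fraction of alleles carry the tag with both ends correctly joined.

Sequence across the whole edit, using primers that lie outside both homology arms. This placement keeps leftover donor from being counted as edited DNA, and it lets one read report on both junctions. Luminescence alone cannot give an allele frequency.

The way an insert is copied determines whether one end deserves special suspicion. When LINE-1 ORF2p copies a polyadenylated RNA from a nick, it can apparently prime on the tail, because it favors poly(A) and tolerates mismatches. A short primer binding site may then leave only about half of first-strand junction reads clean, and sites near 30 nt are the better starting point. Here the donor is DNA, and the cell's own repair machinery copies it. With neither ORF2p nor a tailed template in the design, the standard analysis for homology-directed repair applies.

1. Amplify the locus from edited and untreated cells with the outside primers, using as few cycles as practical.
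2. Purify the products without selecting a narrow size range, so that tagged, untagged and deleted alleles are all retained.
3. Sequence with reads long enough to cover the tag and both arms, and discard those that fail quality filters.
4. Align the reads to the original and intended alleles. Classify each as unedited, precisely tagged, imperfectly tagged, or untagged with an indel. Use the untreated sample to judge background errors.
5. Divide precisely tagged reads by all quality-passing reads. Treat this fraction as an estimate, since PCR can favor the shorter, untagged allele.
6. Use the fraction to decide how many clones to screen. Confirm each chosen clone with a longer amplicon, because large deletions can remove a primer site and escape the first assay.

If precise alleles are common enough to make screening practical, the laboratory can proceed with its existing donor and guides.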